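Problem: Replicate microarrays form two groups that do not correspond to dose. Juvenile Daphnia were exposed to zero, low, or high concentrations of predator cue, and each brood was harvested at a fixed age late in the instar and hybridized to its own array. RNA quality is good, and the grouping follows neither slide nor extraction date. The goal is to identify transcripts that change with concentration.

This pattern can arise when some broods have entered premolt and others of identical age have not. That difference can exceed the cue's effect, and if slower broods accumulate at higher doses, it produces a false dose response.

To diagnose it, mark each array's kkv and nvd1 intensities on a principal component plot of the 500 or so most variable genes. Both should be higher in a premolt cluster. Support for this explanation comes from sequencing one clone, so look for another cause if the markers do not follow your groups.

If they do, cross-tabulate sub-stage and dose. Restrict each contrast to a sub-stage with replicates at the doses concerned, and document what you omit. Summarize the markers' normalized log intensities by their first principal component, then test dose in the linear model `~ phase + dose`. Doses without overlapping phase scores cannot be separated from molt timing, so consider collecting again shortly after a molt. Examine unadjusted estimates too, because adjustment also removes any effect that works through delayed molting.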